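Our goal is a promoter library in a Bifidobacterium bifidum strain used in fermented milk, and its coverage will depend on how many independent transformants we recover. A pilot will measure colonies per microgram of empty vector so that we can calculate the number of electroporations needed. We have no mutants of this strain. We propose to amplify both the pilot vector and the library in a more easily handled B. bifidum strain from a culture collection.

Colony yields reflect both the recipient's competence and the host that produced the DNA. In B. longum DSM 20219, a same-species donor gives lower yields than unmethylated plasmid, so we will not presume that our B. bifidum donor helps.

With no restriction-deficient derivative of our recipient, we will default to dam⁻ dcm⁻ E. coli. The pilot will compare that source, ordinary E. coli and the proposed donor, with matching gel-checked DNA amounts, triplicates from one cell batch and a DNA-free control. We will produce the library in the clearly best host, or the simplest if yields are similar.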